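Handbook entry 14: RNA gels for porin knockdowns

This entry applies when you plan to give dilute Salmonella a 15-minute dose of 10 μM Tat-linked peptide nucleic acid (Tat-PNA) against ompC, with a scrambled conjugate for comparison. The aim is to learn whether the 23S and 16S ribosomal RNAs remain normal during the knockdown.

1. Avoid hot formamide. It works on untreated Salmonella but gives shifted 23S and 16S bands after Tat-PNA treatment, despite column cleanup.
2. Stabilize with RNAprotect Bacteria, pellet, and incubate for 5 minutes in TE, pH 8.0, with 0.5 mg/ml lysozyme to weaken the cell walls.
3. Add 3.5 volumes of RLT buffer, then ethanol to 60%, and purify on miRNeasy columns. This complete route gives normal bands.
4. Judge the extraction from both conjugate lanes on a denaturing gel, because water and free Tat controls miss the shift.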